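Dear colleague,

A physiologist would naturally assume that rat visceral fat, cultured identically, responds identically to angiotensin II. Yet the hormone suppresses a fat-processing gene in tissue from fed animals at midday, and apparently not after fasting, probably for lack of a signalling protein. Living samples keep something of their earlier circumstances. That brings me to your plan.

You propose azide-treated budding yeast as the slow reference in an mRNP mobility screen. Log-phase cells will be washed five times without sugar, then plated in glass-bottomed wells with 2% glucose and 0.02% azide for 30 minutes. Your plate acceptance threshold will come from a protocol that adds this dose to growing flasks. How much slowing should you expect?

You are borrowing a benchmark from cells with another history. Your washes are the counterpart of the donor's fast, though the mechanism needn't be shared. As it happens, they too weaken the response, so you could reject perfectly good plates.

Expect diffusion to fall by roughly 30%, where direct addition gives about 60%, and trust the direction more than those sizes. Direct dosing acidifies the cytosol more, which probably explains the gap. Why washing protects is unknown.

Treat the two deliveries as separate treatments. Run them side by side from one culture, with untreated and washed-then-refed controls, and measure cytosolic pH. Then keep one route throughout the screen, and set your threshold from that route alone.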